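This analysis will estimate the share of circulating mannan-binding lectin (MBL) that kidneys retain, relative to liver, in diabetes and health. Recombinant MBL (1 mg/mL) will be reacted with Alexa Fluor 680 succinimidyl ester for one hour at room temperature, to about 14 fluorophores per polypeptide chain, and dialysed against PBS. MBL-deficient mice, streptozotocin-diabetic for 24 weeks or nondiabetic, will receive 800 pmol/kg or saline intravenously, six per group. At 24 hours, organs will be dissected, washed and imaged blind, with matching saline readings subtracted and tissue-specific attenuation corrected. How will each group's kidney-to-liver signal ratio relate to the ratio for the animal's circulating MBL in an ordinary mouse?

The readout depends on labelled MBL behaving like the native protein, so the dye load needs checking. Each chain is only about 25 kDa, with roughly twenty lysines. Fourteen dyes would occupy most of the available amines, add roughly half again to its mass and make it much more negatively charged. That is likely to disturb sugar binding and may disrupt the oligomers.

Such heavily modified proteins tend to be cleared rapidly by liver scavenger receptors, while lost lectin activity would reduce binding in the kidney. Both effects lower the ratio, although filtered fragments could raise it, and closely packed dyes will quench one another until the protein is degraded. Saline subtraction and attenuation correction fix none of this. Sharing the tracer does not protect the group comparison either, since diabetes-specific binding may be what is lost.

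We should relabel at about one dye per chain or fewer, then compare mannan binding, oligomer size and plasma clearance with unlabelled MBL. As planned, neither group's ratio can be taken as that of native MBL, and both will probably underestimate it.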